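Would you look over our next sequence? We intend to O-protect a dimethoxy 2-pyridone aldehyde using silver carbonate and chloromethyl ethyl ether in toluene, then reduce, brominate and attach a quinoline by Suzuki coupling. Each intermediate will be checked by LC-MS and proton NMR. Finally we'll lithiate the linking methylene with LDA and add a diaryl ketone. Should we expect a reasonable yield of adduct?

Many would worry about the ketone quenching your anion by enolisation, but yours has no alpha hydrogens. I'd look much earlier, where you steer a two-site nucleophile with conditions worked out for a different family of electrophiles. The steering depends on how the partners react, so changing families can send the group to the other site without making the reaction look any worse.

The silver method belongs to ordinary alkyl halides. Chloromethyl ethers have oxocarbenium character and form labile acetals, which may explain why they can depart from it. Your two possible products share a mass, and both can show a singlet near 5.7 ppm, so you could spend four steps on the wrong one and finish with no adduct.

Although the evidence is limited, I'd expect the N-isomer. On this type of pyridone, silver carbonate can give it exclusively, and less polar solvents favour it even without silver. Its quinoline derivative turns wine-purple with LDA, just as the O-isomer does, yet can fail altogether to add.

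Protect a trial portion in dry DMF at 0.3 M, adding 2 equivalents of DIPEA and then 3 of the chloride, which is a volatile carcinogen. After 3 hours at room temperature, look for roughly 4:1 in favour of oxygen. Separate on silica, starting with 9:1 hexanes/ethyl acetate, and take a carbon spectrum before the reduction. Carry forward the compound whose acetal methylene appears near 91 ppm, and leave behind the one at 71–78 ppm.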